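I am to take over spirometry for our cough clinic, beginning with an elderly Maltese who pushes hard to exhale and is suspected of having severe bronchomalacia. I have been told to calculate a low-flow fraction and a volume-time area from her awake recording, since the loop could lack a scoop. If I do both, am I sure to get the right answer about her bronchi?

I can rely on the indices to capture the pattern, but they cannot give me her diagnosis. Small dogs with severe bronchomalacia and expiratory effort empty fast and finish with a prolonged dribble of flow that takes up almost no room on the loop. Both indices clearly distinguish them from healthy dogs, while concavity fails. Other diseases with active expiration might look the same, however, and the pattern is untested in milder bronchomalacia, so a missing tail would not clear her.

Once she is settled in a snug mask, I will take 5–10 clean, consistent breaths at 200 Hz. My fraction is the time from flow dropping under 25% of its peak to end expiration, over the whole expiratory time. My area is the integral of the volume still to be exhaled over time, as a percentage of tidal volume times expiratory time.

I will flag a fraction above 0.14 or an area of 31% or less, as workable but unvalidated cutoffs, and book her bronchoscopy to decide the diagnosis.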